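With no estradiol in the dish, plant cells carrying an estradiol-inducible gene for auxin production can already form extra callus tissue. The gene leaks, and growth is sensitive to the hormone. Comparing induced with uninduced cells can therefore make a helpful gene seem useless.

In mouse retina, neurons can still fire after a light goes out despite drugs meant to cut off their input, probably because some receptors remain unblocked. Both experiments take as their zero a condition in which activity continues.

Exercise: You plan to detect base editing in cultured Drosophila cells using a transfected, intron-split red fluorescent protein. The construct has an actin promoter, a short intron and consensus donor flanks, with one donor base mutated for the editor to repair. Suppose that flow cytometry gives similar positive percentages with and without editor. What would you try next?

Solution: Start with the reference condition, since a partly functioning "off" state can produce so much output that switching it on adds little. The unedited sensor matches the uninduced gene, and its mutation matches the incomplete drug block. A high baseline could persuade you that a working editor fails in insects.

In mammalian split GFP reporters with consensus flanks, either single donor change leaves many cells positive, probably because strong flanks and abundant plasmid compensate. Switching off takes both donor bases, or one plus a flank. This is only a suspicion for your fly construct, so first compare the unedited sensor with reporter-free cells. If it glows, clone several two-hit designs and the one-hit products that editing would create. Test them without editor, beside the parent and with a transfection marker, and choose a pair that goes from background to strongly positive.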